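ATCC's 20-strain whole-cell mock community (MSA2002), in at least one lot, gives far too much *Bacillus* in 16S V4 sequencing. The excess occurs across extraction methods and analysis pipelines, passing 30% of reads with some kits against a calculated expectation of about 6%. The same methods recover the ZymoBiomics whole-cell mock, with eight bacterial species, within threefold per genus. If you judge kits on a single mock and read every mismatch as a kit failure, you could reject methods that work well on other material.

**Is the mock at fault, or my workflow?**

Something specific to the ATCC material is the likely explanation. However, the mocks contain different mixes of species, so a bias that all the methods share on the ATCC species remains possible, as does a wrongly calculated expectation. Don't tune lysis just to match the expected profile.

The ATCC mock can still expose real workflow gaps, so follow up any missing genus. Standard V4 primers amplify its *Cutibacterium acnes* poorly, and at least one pipeline misses it entirely.

**How should I compare kits?**

By default, extract two whole-cell mocks from different suppliers in duplicate with every kit. If all kits severely distort one mock in the same way, report that and leave it out of the ranking. This recipe is workable, though not known to give a truer ranking. It doubles your mock extractions and can leave the ranking resting on one simple community.

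**How can I check an excess in my own data?**

Confirm the expected share against the lot certificate and 16S copy numbers. If the gap remains, run calibrated *Bacillus* and total 16S qPCR on your existing extracts, using primers outside V4. A share near the expected value points to library PCR or analysis, so fix those steps before judging kits. A share that stays high with every kit places the excess in the extracted DNA, whether from the vial or a shared extraction bias, so rank on the other mock.

**Does this apply to other material?**

A similar excess reportedly occurs with this ATCC community in another laboratory. The Zymo mock shows no comparable distortion, although its Gram-positive genera generally come out low. With other lots, mocks or sequencing methods, allow for a mismatch and still run two mocks.

**Which result should decide my choice?**

Which mock better predicts accuracy in real specimens is unknown, so treat the ranking as provisional. Use both mocks unless every kit severely distorts one in the same way. In that case, choose your kit on the other.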